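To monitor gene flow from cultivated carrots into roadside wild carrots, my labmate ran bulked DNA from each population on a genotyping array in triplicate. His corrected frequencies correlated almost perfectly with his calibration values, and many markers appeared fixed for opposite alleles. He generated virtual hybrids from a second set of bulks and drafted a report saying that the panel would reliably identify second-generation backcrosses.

The claim needs another check. High correlation can conceal inflated Fst, and those apparently fixed markers may carry undetected shared alleles in both sets of bulks. Retype some bulked plants individually and see how much Fst falls against an unchanged comparison population. Next, reset fixed frequencies to 0.025 or 0.975. Sample Beta(kf, k(1 − f)) around each frequency f, initially with k = 200, until a value lands closer to the other population. Decrease k if panel Fst falls less than it did on retyping, then regenerate the hybrids. Report this as a lightly tested, conservative adjustment.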